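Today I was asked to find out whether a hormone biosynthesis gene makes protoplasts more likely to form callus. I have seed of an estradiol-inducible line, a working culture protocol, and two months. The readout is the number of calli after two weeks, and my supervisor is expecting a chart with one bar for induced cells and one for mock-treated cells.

What would the mock bar represent? It would show cells with whatever the promoter makes unprompted. For a hormone enzyme, that could be an effective dose, and full induction could overshoot. A shorter induced bar might therefore come from a gene that helps.

My chart needs a wild-type bar beside every transgenic bar, especially those without estradiol. Those pairs will be my primary tests, corrected for multiplicity, with three independent isolations as blocks.

First I'll find when the cells start dividing, because induction shortly beforehand may beat induction at plating. At both times, each genotype gets mock, 0.1, 1, or 5 µM estradiol in separate wells, with DMSO fixed at 0.1%. Each also gets an untouched well. Density and medium stay constant, and efficiency is calli divided by cells plated.

Then I'll plot efficiency against RT-qPCR expression and seek a second line for confirmation. This concern rests on limited evidence and my line may be tight. If its uninduced expression and callus yield both match wild type, the two-bar chart is valid.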